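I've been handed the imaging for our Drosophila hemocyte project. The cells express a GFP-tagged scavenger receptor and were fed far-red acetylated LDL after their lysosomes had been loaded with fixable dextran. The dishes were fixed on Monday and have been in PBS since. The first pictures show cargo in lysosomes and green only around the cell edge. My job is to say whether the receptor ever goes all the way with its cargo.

Would I see it if it did? Acid dims GFP in flies too. My instinct says days in PBS must have neutralized everything, but fixed lysosomes can still conceal GFP. Whether lingering acid is responsible isn't settled, and I don't know that hemocytes behave this way, so I'll check.

I'll open the membranes in half the dishes with saponin (0.25 mg/mL, neutral PBS, 20 minutes, room temperature). Then I'll measure green above background in dextran compartments in both halves, keeping buffer and exposure the same. New signal would mean the tag arrived. Continued darkness would still leave digestion possible.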